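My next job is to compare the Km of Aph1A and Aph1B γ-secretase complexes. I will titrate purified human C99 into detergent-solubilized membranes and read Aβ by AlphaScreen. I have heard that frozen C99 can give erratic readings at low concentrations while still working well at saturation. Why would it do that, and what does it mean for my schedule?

The cause isn't settled. The scatter is reported in at least one assay like mine, especially after more than a week at −80°C. Aggregates might bridge the beads, or storage might leave less cleavable substrate. Either way, distorted low points could give me a false difference in Km.

Strong activity at saturation and tidy synthetic standards can't clear a frozen stock. I would need real reactions at my lowest concentration to agree in triplicate and dilute proportionally. Fresh C99 reportedly behaves well, so I'll purify before each run and titrate both complexes immediately.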